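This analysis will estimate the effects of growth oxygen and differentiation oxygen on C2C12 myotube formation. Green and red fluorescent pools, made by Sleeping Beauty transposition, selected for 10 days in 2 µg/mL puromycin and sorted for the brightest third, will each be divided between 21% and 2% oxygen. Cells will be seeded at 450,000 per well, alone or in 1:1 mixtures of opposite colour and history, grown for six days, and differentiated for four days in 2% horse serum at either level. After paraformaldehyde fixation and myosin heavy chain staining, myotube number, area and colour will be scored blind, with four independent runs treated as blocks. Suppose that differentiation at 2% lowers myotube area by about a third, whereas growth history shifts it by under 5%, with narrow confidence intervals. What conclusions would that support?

I first ask what myotube area responds to. It measures the footprint of cells with enough myosin heavy chain to pass a threshold, so fewer cells, delayed differentiation, less fusion or thinner myotubes could all reduce it. Low oxygen could also slow fluorescent protein maturation, but 2% generally permits it, and antibody staining after fixation does not depend on it. If oxygen had no effect on the cultures, I would expect equal stained areas, even if their colours differed in brightness.

Could the insertions or strong reporter expression impair fusion? They might somewhat, but these are pools with many insertion sites, and each is split between oxygen levels after selection and sorting. Any handicap is therefore shared, and both colours carry both histories. To mislead me, it would have to create a large oxygen-specific defect or leave so little differentiation that differences disappeared. The first is unlikely, and resolving a one-third reduction argues against the second.

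I also wonder whether a history effect could be hidden. Mixed cells necessarily share an atmosphere for six days before differentiation, which could erase a short-lived memory, and fused myotubes share their fluorescent proteins. The mixtures thus test for a lasting difference in contribution. The unmixed wells guard against one population rescuing the other, although they test oxygen immediately before differentiation only if kept at their assigned levels during those six days.

I would conclude that oxygen during differentiation is the main determinant of myotube area in this protocol, with 2% reducing it by about a third at day four. Growth history, as applied, has little effect, and narrow intervals make that positive evidence of a small effect. This applies to C2C12 cells at these incubator settings. Attributing the reduction specifically to fusion would need nuclear counts, and distinguishing delay from lasting inhibition would need a later time point.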